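Viability PCR is meant to count living cells, using a dye that enters dead ones and stops their DNA amplifying. In the salt-loving microbe Halobacterium, some dead cells get counted anyway. Brine weakens the dye, and the cell's protein coat probably helps keep it out.

Immunologists meet something similar when they stain intact T cells for the receptor TIM-3. As cultures age, staining can fade although the cells contain more receptor, much of it now inside, beyond the antibody. In both cases, a target gives too little response when something stands between it and the reagent.

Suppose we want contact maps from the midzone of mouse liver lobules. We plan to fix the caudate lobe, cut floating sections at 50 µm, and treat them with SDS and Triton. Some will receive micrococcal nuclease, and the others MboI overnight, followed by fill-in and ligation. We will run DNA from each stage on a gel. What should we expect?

For dye and antibody, read MboI. For coat and membrane, read layers of fixed tissue. We should suspect incomplete cutting, and in liver this thick that is what happens: much of the DNA stays long, leaving few ends to ligate. What analogy can't tell you is that the micrococcal nuclease lane will look fine if the tissue is suitably fixed, perhaps because a smaller protein gets through. Trust that lane and you may discard perfectly good MboI.

Chemical opening is the approach for single cells, but here we also need the blade. Cut at 8–10 µm, since MboI performs poorly above that. Liver fixed in 1% paraformaldehyde for 4 h at 17°C survives at this thickness, even through an hour of 1.2% SDS at 65°C. Then look for a shorter smear after MboI, and a sharp, high band after ligation.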